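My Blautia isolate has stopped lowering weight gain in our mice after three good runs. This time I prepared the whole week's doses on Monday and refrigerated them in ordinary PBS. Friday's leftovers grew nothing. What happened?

Your Blautia most likely died in storage. It's a strict anaerobe, and ordinary PBS contains dissolved oxygen with no reducing agent to protect the cells. Refrigeration doesn't prevent that damage, so the mice probably got few live bacteria for much of the week. This run doesn't undermine your three good ones.

For the repeat, prepare each dose on the day from a late log culture, starting from the stock that worked before. Spin in sealed tubes and resuspend inside the chamber in PBS that has been there with a loose cap for 48 hours, supplemented with 0.05 to 0.1% fresh L-cysteine and adjusted to neutral pH. Match your earlier CFU dose, carry it to the mice in stoppered vials, and gavage within an hour or so. Fill each syringe just before use, and give controls the same vehicle.

If daily preparation is impractical, freeze single-use aliquots at minus 80 °C in reduced PBS with 15 to 20% glycerol. Thaw and count one before starting so you can correct for freezing losses, and add matching glycerol to the control doses.

You can confirm the cause without mice. Split a fresh culture between ordinary PBS in the fridge and sealed, reduced PBS, then plate dilutions on prereduced agar at 0, 4, 24 and 96 hours. A much faster fall in ordinary PBS settles it and shows roughly when your doses failed. If even the starting samples grow poorly, check the plates and the chamber's oxygen level. During the next study, plate the leftovers after dosing so you know what the mice actually received.

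Should verified live doses also fail, confirm the isolate by 16S sequencing, check fecal levels by qPCR, and look for a change in diet lot or mouse source. Record this run as a dosing failure and keep the data. It hints that the effect needs live cells, which you could test by adding a heat-killed group.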